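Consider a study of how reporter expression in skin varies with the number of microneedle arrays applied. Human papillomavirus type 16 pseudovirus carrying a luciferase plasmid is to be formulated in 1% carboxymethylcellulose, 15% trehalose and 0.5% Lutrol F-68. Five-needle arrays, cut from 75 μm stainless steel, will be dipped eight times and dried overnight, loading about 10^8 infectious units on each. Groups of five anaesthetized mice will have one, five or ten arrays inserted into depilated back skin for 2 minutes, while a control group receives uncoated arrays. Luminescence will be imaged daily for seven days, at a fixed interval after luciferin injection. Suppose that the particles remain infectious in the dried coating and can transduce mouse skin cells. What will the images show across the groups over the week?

The images should show luminescence confined to the insertion sites, with total signal rising from one array to five to ten. Mice given uncoated arrays will stay at background. Expression should become detectable within a day or two, peak at roughly two to four days, and then level off or fade towards day seven.

This depends on the coating coming off the steel, and two minutes might seem short. For that to spoil the result, nearly all the material would have to stay on the needles. The coating, however, is a thin film made mostly of highly soluble trehalose, with a water-soluble polymer and a surfactant. Such a film wets and dissolves in tissue fluid over seconds to a few minutes, so a substantial share should be released. Even if only a tenth were delivered, one array would deposit about 10^7 infectious units in a small area, which should be ample for a reporter as sensitive as luciferase. Every array also has the same coating and insertion time, so incomplete release would lower all the treated groups by a similar fraction and preserve their order.

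Each additional array reaches a fresh set of cells, so total photon output should grow roughly in proportion to array number. Variation in insertion and between animals will make the fivefold step from one to five arrays clearer than the twofold step from five to ten.

The time course follows from how the vector works. Papillomavirus capsids enter cells slowly, and the plasmid must reach the nucleus before luciferase can accumulate. The pseudovirus cannot spread, and the plasmid is not stably maintained, so the signal eventually wanes as it is diluted or silenced and transduced epidermal cells are shed.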